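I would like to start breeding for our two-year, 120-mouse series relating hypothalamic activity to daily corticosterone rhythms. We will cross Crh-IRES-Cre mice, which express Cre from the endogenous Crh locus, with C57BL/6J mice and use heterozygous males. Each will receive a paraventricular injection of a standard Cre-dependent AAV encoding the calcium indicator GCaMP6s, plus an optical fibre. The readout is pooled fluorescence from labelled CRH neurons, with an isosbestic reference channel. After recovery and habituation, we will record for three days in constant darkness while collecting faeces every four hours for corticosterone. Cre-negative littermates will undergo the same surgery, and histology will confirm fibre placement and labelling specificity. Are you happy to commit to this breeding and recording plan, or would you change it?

With two years at stake, let's start with whether the mouse itself could distort the rhythm. Cre sits in the gene for the hormone driving the axis, so reduced CRH production is conceivable. But an IRES insertion is designed to preserve the coding sequence, your animals keep an untouched allele, and my background knowledge of this line is that heterozygotes are generally suitable for stress physiology. Your Cre-negative littermates also give you corticosterone profiles after identical surgery, so a substantial genotype effect should show.

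Could we be labelling the wrong cells? Crossing to a reporter line would permanently mark cells that expressed Crh during development. You are injecting a virus, though, so recombination requires Cre at or after surgery, near the injection site. Some Cre-independent expression is possible, but the littermates and histology address that.

Then there is the signal. GCaMP6s is slow for resolving spikes, which hardly matters for a daily rhythm. Pooling hides differences between neurons, but population activity is a sensible thing to compare with hormone output. Bleaching and movement matter over three days, and the reference channel helps with both. Steady fading would also look different from a rise and fall recurring over three cycles, and the Cre-negative animals would expose rhythmic background fluorescence.

I hesitate a little longer over the faeces, because they report corticosterone, largely as metabolites, after a delay of several hours. That limits how finely you can read the timing between neurons and hormone, but six samples a day can still describe a daily rhythm. Collection could disturb the mice, yet they are habituated, and a disturbance repeated every four hours should be recognisable against a roughly 24-hour cycle. Free-running drift in this background should be small over three days, and both measurements come from the same animal anyway.

None of these possibilities gives me a reason to redesign the series, and I am fairly confident it can answer the question you have asked. I would commit to the plan as it stands and start breeding.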